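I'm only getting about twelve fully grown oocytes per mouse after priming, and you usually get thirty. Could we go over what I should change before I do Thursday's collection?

Yes, let's start with the priming, which is my first suspect. Use a fresh PMSG aliquot, give 5 IU intraperitoneally on Tuesday, and collect 44 to 48 hours later, without hCG. Use females aged three to four weeks, of the same strain as mine, since older mice often yield fewer.

On Thursday, look at the ovaries before puncturing. Small ones with few large follicles point to the hormone, injection or mice. If they're full of follicles, you're probably leaving oocytes behind. Puncture thoroughly with 27-gauge needles in warm M2 with 2.5 µM milrinone to maintain arrest, then search the debris twice, including for cumulus-enclosed oocytes.

Prime an extra mouse as cover, and let's each take one ovary from the first animal. If we both get low numbers, we'll try a new hormone lot.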